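Chromatin immunoprecipitation is meant to find where a protein sits on DNA, by fixing it in place and retrieving it with an antibody. It can overlook sites near the starts of genes, possibly because other machinery gets in the way. A second survey on that principle tends to overlook them too.

Cell biologists can be similarly reassured when two stains for broken DNA fade together. Both report one signalling pathway, and in certain mutants both disappear while the breaks remain, perhaps because signalling falters. In each case, two witnesses have a single blind spot.

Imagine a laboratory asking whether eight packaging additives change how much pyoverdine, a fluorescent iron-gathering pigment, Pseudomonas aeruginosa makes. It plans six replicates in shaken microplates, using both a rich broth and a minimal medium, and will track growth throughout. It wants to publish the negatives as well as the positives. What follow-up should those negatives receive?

Here the witnesses are the two media, and both testify from inside a small plastic well. Pigment production depends partly on oxygen, which can be scarce in wells despite shaking. If untreated bacteria are already held back, an inhibitor may make no visible difference and be wrongly cleared. That explanation is plausible, though mixing or sticking to plastic could also contribute.

The evidence comes from just one strain, but compounds that seem idle in plates can cut pyoverdine in flasks by roughly a quarter to four-fifths. The laboratory should therefore retest every negative in flasks filled to one-tenth of their volume and shaken at about 180 rpm, beside matched plates. Each format needs its own solvent controls and at least three biological replicates, with pigment divided by culture density. Until then, the supportable wording is "no effect detected in microplate cultures".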